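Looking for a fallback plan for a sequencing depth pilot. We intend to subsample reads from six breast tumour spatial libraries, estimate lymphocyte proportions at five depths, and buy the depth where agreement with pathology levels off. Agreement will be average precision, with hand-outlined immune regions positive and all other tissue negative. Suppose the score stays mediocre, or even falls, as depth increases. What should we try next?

Best answer: Consider that your yardstick assumes a person marked every instance of the target. When that fails, a better measurement uncovers more unlisted instances and is marked down for each. Deeper sequencing might be revealing lymphocytes outside the outlines, flattening your curve and persuading you to buy too few reads.

Hand annotation can skip whole dense infiltrates, so test the labels next. Gather unmarked spots with outlying high estimates at any depth, an equal number of random spots, and some outlined positives. Give shuffled, spot-sized crops to a second pathologist for blinded grading from 1 to 3, and compare candidates with random spots by a one-sided rank-sum test.

If they look like the random spots, suspect real false positives, possibly from diffusing transcripts. If they grade higher and resemble the positives, replot the curve with reviewed spots corrected, and again with disputed spots left out, before choosing a depth.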